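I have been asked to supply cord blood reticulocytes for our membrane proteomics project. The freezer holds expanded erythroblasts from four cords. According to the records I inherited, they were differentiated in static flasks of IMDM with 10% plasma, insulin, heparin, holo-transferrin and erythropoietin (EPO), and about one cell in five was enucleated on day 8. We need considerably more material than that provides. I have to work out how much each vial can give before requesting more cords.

The usual move would be to keep IMDM and adjust EPO, plasma or timing, but that leaves the likeliest constraint in every flask. IMDM has different nutrient and salt levels from blood, and 10% plasma does not make up for them. Human plasma-like medium (HPLM) can roughly double enucleation at day 8 while giving more cells, so the base is my first variable.

HPLM supports cord erythroblasts, but the evidence for its advantage is thin and comes from adult cells. I will therefore split at least three cords between IMDM and HPLM, with the same density, supplements and feeds.

Both arms will get 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. I won't economize with 1% serum, because the cells would grow but enucleate less well. Insulin and heparin add nothing with serum, so they go. If I return to 10% plasma, I will need 4 U/mL heparin to stop clotting. Should the proteomics team object to serum, I can supply cholesterol as 10 µg/mL low-density lipoprotein, perhaps at a small cost in yield.

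I will record the number seeded and refresh on days 3 and 6. EPO matters only for the first three days, whereas serum and transferrin must stay through day 6. I will harvest around day 8, since counts level off by then and a rising percentage alone could mislead me.

At harvest I will count viable cells, leaving out extruded nuclei below about 7 µm. I will score CD235a-positive, DRAQ5-negative cells as enucleated and confirm them on cytospins. Viable count × enucleated fraction ÷ cells seeded gives the yield that decides both the medium and the number of cords.

Meanwhile, I will label the old figure as day 8 in IMDM, probably limited by the base. I should also tell the team that deformability, oxygen binding and survival in vivo are untested for HPLM-grown cells.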